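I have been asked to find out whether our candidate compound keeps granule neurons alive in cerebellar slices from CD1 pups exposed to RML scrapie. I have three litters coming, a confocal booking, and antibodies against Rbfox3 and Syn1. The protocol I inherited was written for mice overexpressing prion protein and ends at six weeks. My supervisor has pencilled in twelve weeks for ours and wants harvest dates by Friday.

First I need to know when there will be damage to prevent. Wild-type slices can keep roughly the living mouse's pace, so prion load should level off around week 11, with detectable neuronal and synaptic loss only from about week 20. At twelve weeks I would probably be comparing equally intact slices.

I will therefore harvest every 28 days through day 168, make that my primary comparison, and put most replicates on days 140 and 168. Good cultures last that long, but I want a backup batch. Three 1 mL changes a week means 72 mL of dosed medium per insert, plus overage.

I will track seeding activity in untreated infected slices and allow nine to ten weeks beyond its plateau. For both markers, I will average stained area over three granule layer fields per slice. Unless untreated infected slices fall below age-matched mocks, I must call the experiment inconclusive.

This timing rests on thin evidence, but I will shorten it only if my own pilot shows earlier loss.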